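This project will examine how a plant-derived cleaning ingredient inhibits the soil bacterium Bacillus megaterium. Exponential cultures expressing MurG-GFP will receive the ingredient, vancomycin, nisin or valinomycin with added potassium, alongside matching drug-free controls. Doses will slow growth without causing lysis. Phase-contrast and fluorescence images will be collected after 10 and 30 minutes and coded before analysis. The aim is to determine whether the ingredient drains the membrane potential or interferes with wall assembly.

The customary analysis counts clustered cells as wall-inhibited, which would misclassify depolarization. In Bacillus subtilis, valinomycin concentrates fluid domains and their MurG into large membrane foci, and lipid II binders produce large foci too. We will therefore classify phase-dense cells by their residual signal. Retained small foci will count as valinomycin-like, absent small foci as vancomycin-like, and added cytosolic fluorescence as nisin-like. Because these qualitative patterns are unverified in our species, the references must reproduce them first. Final assignments will depend on DiSC3(5), GFP-MinD and the movement of unclustered, membrane-bound MreB.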